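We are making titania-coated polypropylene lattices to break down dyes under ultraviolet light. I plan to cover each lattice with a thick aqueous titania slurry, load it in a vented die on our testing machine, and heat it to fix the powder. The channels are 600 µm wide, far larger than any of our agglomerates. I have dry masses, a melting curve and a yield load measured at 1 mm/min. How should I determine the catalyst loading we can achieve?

A quick run at your existing 1 mm/min could suggest that polypropylene holds little titania when the powder never got inside. Slow pressing probably gives water time to leave through the vents, so the slurry stiffens outside even wide channels. Neither expelled water nor reaching the set load proves that they filled.

Start at 150 mm/min in displacement control and go directly to a force below yield. Check overshoot on a spare, and correct it by triggering the stop earlier. Keep the packed powder around the lattice for support while heating just above its melting peak. Then cool it, sonicate it in water for 30 minutes and dry it. Calculate loading as (final mass − starting mass) / final mass.

The speed guidance rests on limited evidence with PLA and calcium carbonate, so find your own plateau. Press separate lattices at 5, 50, 100, 200 and 400 mm/min, as far as your machine can stop safely, with identical slurry, force and heating. Adopt a speed beyond which mass gain stops rising, and inspect a cut section for titania in the central channels.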